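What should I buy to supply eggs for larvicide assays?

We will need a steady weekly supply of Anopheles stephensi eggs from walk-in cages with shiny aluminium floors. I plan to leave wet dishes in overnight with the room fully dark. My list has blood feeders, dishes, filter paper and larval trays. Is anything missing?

Budget for a dimmable lamp per cage. In such cages, Anopheles gambiae often lay on the floor when the dish is unlit, and your stephensi might too. My own view is that light concentrates laying at the dish, though your gain could be modest.

Clean the floor and inspect it after each of two dark collections. If it is nearly free of eggs, skip the lamps. Otherwise, alternate dark nights with nights of dim light on the dish, keeping its position fixed and cleaning beforehand. Count floor and dish eggs, and equip every cage if lighting increases the dish's share.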